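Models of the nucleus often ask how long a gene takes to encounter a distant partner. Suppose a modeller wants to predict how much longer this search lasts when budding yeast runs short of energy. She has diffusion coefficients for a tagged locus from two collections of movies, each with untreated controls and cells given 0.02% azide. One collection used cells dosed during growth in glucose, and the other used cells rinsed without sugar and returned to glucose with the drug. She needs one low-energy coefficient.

Averaging the collections would give a coefficient that describes neither treatment. Direct dosing typically causes about twice the percentage slowing seen after rinsing, perhaps through greater acidification of the cytosol. Where search time scales inversely with diffusion coefficient K, calculate K(untreated)/K(treated) separately for each delivery route. To represent a starvation-like ATP drop, prefer the rinsed cells, after checking their ATP, pH and volume. Even they acidify, so the result is not a pure energy effect. Evidence covers few particles, so confirm the gap at this locus with parallel treatments.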